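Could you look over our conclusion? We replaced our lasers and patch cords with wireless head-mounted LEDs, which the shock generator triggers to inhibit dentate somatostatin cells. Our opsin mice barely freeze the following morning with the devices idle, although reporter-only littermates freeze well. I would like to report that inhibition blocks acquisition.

Those mice may hold a memory that emerges only when the same cells are inhibited again, whatever the light source. Keep your recall test, and add shock-free sessions in an unfamiliar arena and the original one, counterbalancing arena and test order. Leave the LEDs off for two minutes, on at training settings for three, then off for two. Somatostatin inhibition can work in unfamiliar surroundings, but other manipulations may need the original arena. Reversible freezing confined to opsin mice with prior light-shock pairing means acquisition occurred. Published findings are mixed, so check both arenas before reporting.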